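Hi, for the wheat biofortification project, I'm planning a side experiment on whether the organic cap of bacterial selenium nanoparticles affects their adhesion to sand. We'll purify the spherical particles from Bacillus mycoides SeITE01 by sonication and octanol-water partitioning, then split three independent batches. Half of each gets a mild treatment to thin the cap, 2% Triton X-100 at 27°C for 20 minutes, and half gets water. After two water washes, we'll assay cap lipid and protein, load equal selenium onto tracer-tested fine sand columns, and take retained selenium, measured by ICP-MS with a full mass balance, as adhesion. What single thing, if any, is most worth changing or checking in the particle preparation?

Retained selenium measures adhesion only if the treated and control particles are otherwise transported alike. Splitting each batch controls for variation in growth, sonication and octanol exposure. The lipid and protein assays will show whether the treatment thinned the cap, while the tracer test and mass balance cover uneven packing and unaccounted selenium.

Residual Triton could alter attachment. However, assuming roughly 5% liquid carryover at each step, two washes and a final resuspension reduce 2% to a few milligrams per litre, far below its critical micelle concentration. Some may remain adsorbed, which qualifies the description of the treated surface, but bulk detergent is unlikely to dominate the columns.

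Particle size is the larger concern. The cap helps keep biogenic selenium particles dispersed, so thinning it and then pelleting the particles repeatedly may cause aggregation specifically in the treated half, although reports conflict on whether detergents change the size of these particles. Mild conditions make a change to the selenium cores unlikely, but do not prevent them from clumping. Single particles a few hundred nanometres across should pass through the pores of fine sand, whereas clusters of several micrometres can lodge at grain contacts or settle. That selenium would count as retained, with a perfect mass balance, even if its affinity for sand were unchanged. A dissolved tracer would not detect the problem, and equal selenium loading does not ensure equal size. All three batches could reproduce the same artefact.

The main risk is thus mistaking filtration of aggregates for stronger adhesion. The most valuable check is to compare the size distributions of both halves by dynamic light scattering after the final wash, in the column feed solution and over the duration of a run. Pairs that remain matched can be loaded as planned. If the treated half aggregates, the treatment or pelleting should be made gentler before any columns are run.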